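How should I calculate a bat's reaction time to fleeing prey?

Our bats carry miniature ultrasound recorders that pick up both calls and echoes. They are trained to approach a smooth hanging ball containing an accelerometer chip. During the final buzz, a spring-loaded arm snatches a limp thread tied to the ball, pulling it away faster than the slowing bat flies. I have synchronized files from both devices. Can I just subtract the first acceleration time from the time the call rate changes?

That subtraction would make your bats look slower than they are. It counts the time spent tensioning the thread and spinning the ball until its knot faces the arm. The chip registers both, yet a smooth ball sounds much the same from any side. This extra time can rival the latency itself.

Make an echogram instead. Filter to the call band, extract the envelope, and draw the stretch after each call as one column. Convert delay to range by multiplying by half the speed of sound in air. Keep flights where the ball's trace forms a sharp V, and count latency from its lowest point. The chip then supplies stimulus strength: remove gravity and take the root mean square over the 500 ms following the first jolt.

Underwater rigs can have leads near 100 ms, but that figure may not transfer to your spring. Measure yours, and see whether echo level and slope stay stable during it.

The ball starts travelling somewhat before the V bottoms out. If turns look rounded, or responses fall at or before zero, also give latency from the trace's first change of slope.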